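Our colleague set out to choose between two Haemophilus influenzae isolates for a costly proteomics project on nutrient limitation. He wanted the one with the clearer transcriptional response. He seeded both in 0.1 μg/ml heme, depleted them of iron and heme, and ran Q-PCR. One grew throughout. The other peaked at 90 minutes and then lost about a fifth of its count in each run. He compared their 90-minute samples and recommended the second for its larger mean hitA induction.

The recommendation should wait, because the second isolate's larger mean may be noise. Using its peak sample seemed careful, but heme-starved cells can yield erratic RNA while their numbers still look normal. The repeated loss afterward, though small, is a warning about that very sample.

He should regrow both isolates from seeds containing about 2 μg/ml heme, alongside lower concentrations, and count every 30 minutes to at least 150. At each harvest he should compare total RNA and target yields across independent cultures. Little is known about the size of this effect, so he cannot estimate a correction from the lost colonies.

He should also confirm that hitA, tbp1 and hxuC rise with depletion and subside on resupply, with ompP2 unchanged. The comparison should then use the lowest seed concentration at which both isolates stay viable and give reproducible, regulated transcripts. Enriching only one seed would confound isolate with treatment. Only then should he rank them by 2^(−ΔΔCt), using gyrA-normalized depleted minus replete values, and commit the proteomics budget.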